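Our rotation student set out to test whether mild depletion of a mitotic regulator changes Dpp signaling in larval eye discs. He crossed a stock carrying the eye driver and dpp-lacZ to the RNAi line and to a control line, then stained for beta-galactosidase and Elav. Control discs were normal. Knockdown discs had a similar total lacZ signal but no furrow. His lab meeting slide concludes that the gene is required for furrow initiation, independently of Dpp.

Putting the same reporter in both groups seems to cancel its effects, but this assumes that it affects healthy and depleted tissue equally. In a partial knockdown, dpp-lacZ can convert a slowly advancing furrow into an absent one while controls and total lacZ signal remain normal. Every knockdown disc he examined carried it, so neither conclusion is secure.

He should repeat both crosses at one temperature with a parent heterozygous for the reporter, obtaining control and knockdown siblings with and without it. For all four groups, he should record how many discs have a furrow, the eye field area, and the proportion of that field expressing Elav. If the RNAi's effect depends on the reporter, that chromosome is a modifier.

The slide should then describe the reporter-free discs. Photoreceptors at their posterior midline would show that initiation occurs, and phospho-Mad staining would address Dpp activity. The frequency of such interference is unknown. Equal severity in both knockdown groups, with room to get worse, would justify keeping dpp-lacZ under these conditions.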